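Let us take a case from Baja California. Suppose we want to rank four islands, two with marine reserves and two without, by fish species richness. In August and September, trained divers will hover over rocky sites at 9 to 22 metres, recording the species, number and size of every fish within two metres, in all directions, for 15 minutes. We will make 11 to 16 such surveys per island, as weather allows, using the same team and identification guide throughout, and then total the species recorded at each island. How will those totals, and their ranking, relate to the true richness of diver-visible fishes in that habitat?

The detail to notice is the range of 11 to 16 surveys, which gives one island up to 45% more searching than another. Reef assemblages contain many uncommon species, and after only three or four hours of watching such small areas, we will still be adding new ones. If each doubling of effort adds roughly 15 to 25% more species, five extra surveys would add about 8 to 13%, or four to six species on a list of fifty. Neighbouring islands could easily differ by less than that, and using the same divers and guide does nothing to remove this bias.

Our totals will therefore underestimate true richness by unequal amounts. A large gap would probably hold, but close islands could swap places, and calmer weather at the reserves could masquerade as a benefit of protection.

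We should plot species accumulation curves and compare islands rarefied to 11 surveys, or better, to equal sample coverage, with Chao2 as a lower-bound estimate of full richness. Where the uncertainty covers the differences, we leave the islands unranked.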